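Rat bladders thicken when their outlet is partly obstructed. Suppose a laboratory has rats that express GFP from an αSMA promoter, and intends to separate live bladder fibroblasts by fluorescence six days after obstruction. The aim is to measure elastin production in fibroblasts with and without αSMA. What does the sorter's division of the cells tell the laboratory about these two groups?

The sorter reads GFP, while the question concerns a separate protein. Each fibroblast therefore has both, GFP alone, αSMA alone, or neither. Call the first three counts B, G and A.

The green tube holds B + G cells, so its purity is B/(B + G). The cells with αSMA number B + A, so the share captured is B/(B + A). Because A never enters the first formula, checking the green tube cannot reveal how many αSMA-positive cells went into the other one.

That number can be large. In one αSMA-GFP mouse line, heart cells four days after infarction give high purity, yet A is about four times B. By day 10, reporter and protein agree closely both ways. For rat bladder, treat agreement as unknown.

Obtaining A requires staining cells regardless of their GFP. Co-stain an unsorted day 6 sample for αSMA and a fibroblast marker, and calculate both ratios among fibroblasts. If both are high, sort on GFP on day 6 for the elastin assay. Otherwise, try a later day and repeat the stain.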